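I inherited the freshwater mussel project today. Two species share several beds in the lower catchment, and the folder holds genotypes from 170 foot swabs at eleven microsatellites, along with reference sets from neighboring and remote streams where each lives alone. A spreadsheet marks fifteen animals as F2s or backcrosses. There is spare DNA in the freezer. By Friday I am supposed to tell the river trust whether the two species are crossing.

These genotypes are fragment lengths, produced by repeats that keep gaining and losing units. Two isolated species can therefore arrive at the same length, and across only eleven loci a pure mussel can look mixed. NewHybrids can misread something like one pure animal in ten, so all fifteen could be errors.

That rate is thinly supported and may not suit mussels, so I need my own. I'll simulate parentals, F1s, F2s and backcrosses from the references and classify them with the spreadsheet's settings. If f is the fraction of parentals called hybrids, I expect 170 × f false calls. Unless fifteen lies above the uncertainty around that, I haven't shown crossing.

Next I'll compare each animal with Structure at K = 2. Structure misses real hybrids, so disagreement leaves a call unresolved. I'll also rerun without references and on subsets, distrusting labels that move.

The spare DNA from suspects and references should go for thousands of SNPs, where recent hybrids would show intermediate ancestry. On Friday I'll say that interbreeding is unconfirmed.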